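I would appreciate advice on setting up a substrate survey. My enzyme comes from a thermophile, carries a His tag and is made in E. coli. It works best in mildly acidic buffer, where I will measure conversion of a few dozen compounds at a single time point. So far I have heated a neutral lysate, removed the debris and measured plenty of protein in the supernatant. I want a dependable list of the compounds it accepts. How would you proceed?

Each conversion value arises from two things: how well the enzyme handles the compound, and how much working enzyme remains after mixing with assay buffer. Your protein measurement came before that mixing. A preparation that stays clear through heating can largely precipitate on acidification, producing false negatives throughout a survey. Subtle heat damage or aggregation with leftover host material might be responsible.

Start by keeping a sample at the final pH, concentration and temperature for as long as an assay lasts. Centrifuge it, examine both fractions by SDS-PAGE, and test a known substrate. The warning rests on a single reductase, so your heated material is usable if it passes.

If much of the enzyme is in the pellet, take these steps:

1. Make fresh lysate and leave it unheated.
2. Load it on cobalt or nickel resin and wash at neutral pH.
3. Elute at pH 7.4 with about 240 mM imidazole, then desalt.
4. Introduce acidic buffer only during reaction setup, and measure the resulting pH.

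Repeat the solubility test before running the survey.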